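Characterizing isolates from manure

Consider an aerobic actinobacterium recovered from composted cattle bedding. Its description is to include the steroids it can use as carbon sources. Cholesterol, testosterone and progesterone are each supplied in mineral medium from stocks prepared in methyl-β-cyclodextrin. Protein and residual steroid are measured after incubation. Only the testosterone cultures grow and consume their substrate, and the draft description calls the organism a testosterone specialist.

All three stocks contain the same carrier. Such uniformity looks like good control, but the carrier a bacterium requires varies with both strain and steroid. An organism that fails with cyclodextrin may grow with tyloxapol. Neither the testosterone result nor a ranking of water solubilities shows that the other steroids were adequately supplied.

Retest cholesterol and progesterone at 0.5–1 mM, both without carrier and with 0.05–0.5% tyloxapol, after confirming tolerance on a known substrate. For each treatment, subtract the protein of a matching steroid-free culture to obtain net growth. Extract whole cultures, examine them for metabolites, and calculate removal as 1 − (residual steroid ÷ steroid in the uninoculated control). Reproducible growth with removal in any treatment establishes use as a carbon source.

Persistent negatives should be repeated under all three delivery conditions with an extra growth substrate, although removal there does not establish sole-carbon use. Report any remaining negatives with the conditions tried. Carrier requirements are known from few strains, on cholesterol and testosterone, so their relevance to progesterone must be settled by the test itself.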